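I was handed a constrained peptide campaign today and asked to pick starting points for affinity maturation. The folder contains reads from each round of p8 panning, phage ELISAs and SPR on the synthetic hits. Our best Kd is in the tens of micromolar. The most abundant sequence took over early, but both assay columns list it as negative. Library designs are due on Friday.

If even our best hit is barely measurable, a somewhat weaker binder would look blank. Repeated multivalent selection could still enrich it, and it might have more room to improve. Sorting by Kd would lose it. I'll take that abundant sequence forward provisionally, together with the best confirmed hit.

Could it just grow quickly? Yes, and I have no reliable odds, so I need checks that work without a Kd. I'll find a phage dose with usable signal and see whether confirmed peptide inhibits it, remembering that it could bind elsewhere. I'll also pool single-position NNK variants covering every non-cysteine residue and sequence before and after two rounds, with and without target. Unchanged recovery and preferences would end its candidacy. Target-dependent preferences in loops we never varied would suggest extra contacts.

Friday's designs should fully randomize those loops, one per library, leaving the selected loops alone. They must stay on p8, since monovalent display could lose everything now. Later I'll try about ten improved clones on p3, mature those exceeding twice background in ELISA, and check folded descendants by SPR.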